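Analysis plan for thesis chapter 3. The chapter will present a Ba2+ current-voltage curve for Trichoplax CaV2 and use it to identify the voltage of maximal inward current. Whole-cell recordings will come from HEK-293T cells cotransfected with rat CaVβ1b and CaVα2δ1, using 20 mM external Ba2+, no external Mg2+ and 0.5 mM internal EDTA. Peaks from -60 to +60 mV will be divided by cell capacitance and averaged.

Each curve is assembled from consecutive pulses to one cell. Although this preparation gives stable Ca2+ currents, its Ba2+ currents diminish from pulse to pulse, even with minute-long rests, so later points are undersized and the curve is distorted.

To stop this, every test step will directly follow 50 ms at -200 mV, with sweeps 30 s apart and holding at -100 mV. Amplitudes are expected to be steady, though below the initial Ba2+ amplitude without a prepulse. Only series acquired this way from their first sweep will enter the chapter's curve.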